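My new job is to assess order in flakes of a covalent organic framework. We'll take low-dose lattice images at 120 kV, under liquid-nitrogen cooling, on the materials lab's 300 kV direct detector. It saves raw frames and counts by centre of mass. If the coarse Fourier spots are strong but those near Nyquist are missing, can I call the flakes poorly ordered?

I'd be inferring the specimen's positional disorder from positions that are themselves estimates, each the mean of a spread-out signal. Skew that signal and the mean moves, adding scatter that looks like disorder. Here, large electron events may have dim tails, probably from backscatter. They would weaken the finest spots first, and I could condemn a good synthesis.

In protein imaging at 120 kV, events of five or more pixels do clearly better at their brightest pixel than at their centroid, and best with their one count shared equally across the footprint. For our camera that's only a suspicion. I'll process the same frames all three ways, always keeping centroids for smaller events and holding drift correction fixed. If misplacement matters, the fine spots should rise relative to the surrounding noise, and I'll judge order from the best recount.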